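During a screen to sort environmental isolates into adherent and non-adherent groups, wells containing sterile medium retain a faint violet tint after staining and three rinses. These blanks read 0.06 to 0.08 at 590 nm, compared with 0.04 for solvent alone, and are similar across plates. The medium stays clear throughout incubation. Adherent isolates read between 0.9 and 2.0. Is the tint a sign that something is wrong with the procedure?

No, a faint tint is normal. Crystal violet binds slightly to polystyrene and to medium components that coat it, so even well-rinsed sterile wells keep a little color. Your blanks are only 0.02 to 0.04 above solvent and agree across plates, and the clear medium gives no reason to suspect contamination. Your weakest adherent isolate reads more than ten times the blank, so this background won't affect those calls.

Carry on with three rinses, since harsher washing could strip real biofilm. Keep at least three stained medium blanks on each plate and subtract their mean when reporting values. A common cutoff for adherence is the blank mean plus three standard deviations, applied to the raw readings. With blanks this consistent, that cutoff will be low, so retest isolates that fall between it and about twice its value.

Before calling an isolate non-adherent, check that it actually grew by reading OD600 before you empty the wells. Slow environmental isolates may just need another day or two.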